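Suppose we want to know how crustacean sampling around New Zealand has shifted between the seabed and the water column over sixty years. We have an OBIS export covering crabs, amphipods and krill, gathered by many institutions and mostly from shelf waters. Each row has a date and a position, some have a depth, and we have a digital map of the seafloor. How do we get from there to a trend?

Check the depths twice, once by zone and once by pixel, and never merge the two totals. For the zone check, draw the 500 m contour and exclude anything on its shallow side that claims to be deeper. You will probably lose only a few records per thousand.

Now, you might expect the pixel check to be similarly gentle. Budget instead for about half of your records with depths to fail, chiefly on the shelf. One plausible reason is that a crab sits exactly at the cutoff, and when its station fails, every species in that haul fails too. Delete them all, and your trend may track record keeping.

So let d be sample depth minus seafloor depth, measured downward, and let t reflect reported depth accuracy. Below −t, say planktonic. From −t to t, say benthic. Above t, flag the row and save it outside the split.

Other researchers have had mixed outcomes, so test a random sample, change t, and plot the flagged share by decade before you believe any trend.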